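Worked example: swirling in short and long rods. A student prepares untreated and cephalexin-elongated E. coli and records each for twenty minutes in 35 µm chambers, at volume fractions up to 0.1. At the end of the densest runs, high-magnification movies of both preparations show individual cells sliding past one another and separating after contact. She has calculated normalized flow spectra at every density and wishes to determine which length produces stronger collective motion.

The ordinary comparison is appropriate. An adhesin deletion is needed when elongation makes cells clump through Antigen 43, since adhesion then changes along with shape. These cells separate freely at the greatest density and latest time used, so the existing strain will serve. For each length, the student finds the wavenumber of the spectral peak at high density and subtracts the dilute spectrum's value there from each sample's value. She then compares these amplitudes at equal volume fraction. The larger amplitude marks the stronger collective motion, even if it belongs to the shorter cells.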